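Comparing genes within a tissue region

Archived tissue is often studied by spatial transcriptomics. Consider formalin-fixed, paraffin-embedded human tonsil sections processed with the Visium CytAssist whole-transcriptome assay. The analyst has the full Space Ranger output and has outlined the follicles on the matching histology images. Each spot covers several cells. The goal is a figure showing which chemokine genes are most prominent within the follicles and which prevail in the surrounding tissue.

The customary figure compares gene totals, which confounds expression with probe performance. Like single-cell Flex, this assay sums about three probe pairs for most human genes. Such pairs can differ more than a hundredfold, and a chemokine detected by just one may appear roughly threefold scarcer than an equally abundant one detected by three.

Begin with the raw probe-level matrix, limited to spots under tissue. Average each probe over the pooled sections, including spots with zero counts, and express that mean as a fraction of the gene's best. These fractions are unstable near the detection limit.

Where contributions are lopsided, consider discarding probes below 0.2, and test 0.1 and 0.3 as alternatives. Use one selection for all sections. Within each spot, divide the gene's remaining counts by its number of remaining probes before normalizing. Map individual probes to confirm that dominant ones follow the expected anatomy and rejected ones mark no small structure.

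Any gain in accuracy remains unverified, so compare both versions of the figure. Ordinary sums usually suffice for following one gene between regions.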